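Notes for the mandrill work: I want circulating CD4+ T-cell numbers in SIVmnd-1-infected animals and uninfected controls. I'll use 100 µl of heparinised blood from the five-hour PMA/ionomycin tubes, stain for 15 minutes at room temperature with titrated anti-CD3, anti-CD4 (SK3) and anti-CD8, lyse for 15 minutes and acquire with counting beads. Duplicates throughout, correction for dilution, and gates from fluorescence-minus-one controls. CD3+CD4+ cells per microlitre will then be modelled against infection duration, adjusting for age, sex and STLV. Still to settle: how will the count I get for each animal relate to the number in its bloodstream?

The beads give the concentration of cells that remain in suspension and fall inside the CD3+CD4+ gate. That matches the bloodstream only if the cells and their markers survive handling, and these samples will have spent five hours in PMA and ionomycin.

PMA activates protein kinase C, which phosphorylates the cytoplasmic tail of CD4, releases it from Lck and drives its internalisation and degradation. This begins within minutes, and after several hours surface CD4 is typically a small fraction of its starting level. Surface staining with SK3 cannot reach the internalised protein. Many living helper cells will therefore appear CD4-dim or CD3+CD4−CD8−, and some reduction in CD3 will blur the gate further. A bright antibody may rescue part of the dim population, but titration and fluorescence-minus-one controls cannot restore missing antigen. Duplicates will simply agree on the same biased number.

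Stimulation also makes cells adhere, clump and sometimes die, removing them from the count without a matching loss of beads. This is probably the smaller effect, but it acts in the same direction.

Neither loss can be assumed to cancel between animals. The fraction leaving the gate depends on starting CD4 density, memory composition and responsiveness, all of which may vary with age, SIV and STLV. A difference of 10 to 20 percentage points in recovery could rival the slow depletion being sought, creating or hiding a duration effect.

Each count will thus underestimate the circulating number, probably substantially and by an animal-dependent amount that dilution correction cannot fix. Counts should come from a separate aliquot of fresh, unstimulated blood, stained promptly with the same panel and beads, with the stimulated tubes kept for functional measurements. If only stimulated samples exist, CD3+CD8− cells offer a rough proxy, but they include genuine double-negative T-cells, which can be numerous in natural SIV hosts, and should not be reported as CD4 counts.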